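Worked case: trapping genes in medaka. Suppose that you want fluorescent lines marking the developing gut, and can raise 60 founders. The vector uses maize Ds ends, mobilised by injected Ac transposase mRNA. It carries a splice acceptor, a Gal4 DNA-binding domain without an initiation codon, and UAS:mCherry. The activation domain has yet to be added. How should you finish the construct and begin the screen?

Medaka's resident Tol2 elements are the usual worry, but their transposase does not act on Ds ends.

More important is that the signal depends on a protein made only by borrowing another gene's translation. Such a protein is no more plentiful than its host gene allows, and it must work with a foreign fragment attached. A variant toned down for use at high abundance probably has too little activity left under these conditions to give a visible output.

In this vector the borrower is Gal4, and the toned-down variant would be Gal4-FF. In zebrafish traps of this design it can leave a small screen with no lines. That is only grounds for suspicion in medaka, but the error would run towards missed insertions, and you might wrongly decide that Ds transposes poorly.

Finish the construct as Gal4-VP16. The toxicity that prompts people to avoid it comes with overexpression, and has not been evident in zebrafish trap fusions. If a milder version is wanted, put it in the same backbone and compare the two before committing any tanks. Inject each with and without transposase mRNA, taking the zebrafish doses of about 25 pg of plasmid and 25 pg of mRNA as a starting point. Image at a matched stage with identical settings, and record survival and deformities too. Fluorescence should depend on transposase. Redesign any version that is visibly dimmer than Gal4-VP16, and raise the brightest 20–30% of healthy embryos from the one that passes.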